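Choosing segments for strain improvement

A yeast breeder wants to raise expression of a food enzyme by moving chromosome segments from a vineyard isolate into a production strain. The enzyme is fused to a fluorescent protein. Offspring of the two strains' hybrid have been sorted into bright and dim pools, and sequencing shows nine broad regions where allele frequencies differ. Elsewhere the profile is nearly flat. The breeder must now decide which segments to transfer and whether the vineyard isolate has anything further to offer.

A pooled allele frequency reflects the combined effect of everything inherited with that allele. A locus of effect a, linked to one of effect b, registers as a + b(1 − 2R), where R is their recombinant fraction. When the effects are equal and opposite and R is 0.05, nine tenths of the signal disappears. A flat region may therefore hold a valuable vineyard allele, and a favorable segment may carry a harmful passenger. Choosing from the nine regions risks both mistakes.

The breeder should rebuild the map from a more recombined population. Sorting the existing pools harder would mainly heighten the existing peaks, whereas three meioses approximately double R between close loci, revealing more of them within narrower boundaries.

The hybrid is sporulated, and its spores are put through two cycles of random bulk mating and sporulation. These populations must stay large and unselected, so that good alleles are not lost while still attached to bad ones. More than a million haploids of one mating type are then collected, and about 100,000 are sorted from each 5% tail of size-corrected fluorescence. Two further sorts in the same direction, each after about 20 hours of growth, help with small effects but are the first thing to omit.

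Both pools are sequenced, together with controls taken before and after sorting without regard to brightness. Observed and expected counts in each allele-by-pool table give G = 2Σ O ln(O/E), which is made positive where the vineyard allele is commoner in the bright pool and negative otherwise. Local extremes are called after tricube smoothing over roughly 40 kb. Absolute thresholds of 5 and 10 are reasonable candidates, with control calls divided by experimental calls estimating the false discovery rate. Agreement with an independent replicate is judged against permuted positions.

Reproducible positive peaks become transfer candidates, with boundaries drawn to exclude adjacent negative peaks. Because the benefit of extra meioses varies between laboratories, the breeder should compare the old and new maps and test a few transfers directly.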